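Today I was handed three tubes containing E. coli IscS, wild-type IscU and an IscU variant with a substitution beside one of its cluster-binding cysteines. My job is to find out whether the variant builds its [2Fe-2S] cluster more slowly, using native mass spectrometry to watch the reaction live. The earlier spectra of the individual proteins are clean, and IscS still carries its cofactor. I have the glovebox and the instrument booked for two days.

Each point in such a time course is a sample of chemistry happening inside the infusion syringe. My spray buffer is therefore my assay buffer, and those clean spectra tell me nothing about turnover in it. Habit would have me use ammonium acetate, but I should expect IscS to run several times slower there. The reason is unsettled, and assembly need not slow by the same factor, but poor sulfur delivery could hide the very difference I am seeking.

I will use 200 mM ammonium formate at pH 8.0 instead. On the first morning, I will exchange all three proteins into the deoxygenated buffer with the box below 2 ppm oxygen. Both scaffolds need comparable zinc depletion so that iron can bind.

My mixture will contain 10 µM IscU, 20 µM ferrous ammonium sulfate, 50 µM L-cysteine and 2 mM DTT, and the clock starts with 0.2 µM IscS. I will hold to those amounts. More IscS piles up +32 Da adducts, and IscU beyond about 15 µM might block our nebulizer.

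The rest of that day belongs to the spectrophotometer, because formate is only a partial cure. I will run both scaffolds anaerobically at 456 nm, in formate and in 50 mM Tris, 150 mM NaCl, pH 8.0. After normalizing with ε = A/(IscU concentration × path length), I can estimate the inhibition from the initial slope ratio and see whether the same scaffold leads in each buffer.

On day two, I will spray fresh reactions straight after mixing, time the delay and record for 25–30 minutes. I will overlay loaded IscU, as a fraction of all IscU signal, on the optical curves. Sulfur adducts can appear without iron, so I want a gain of about 174–176 Da that rises another 2 Da with iron-57 or 4 Da with sulfur-34 cysteine.

My report will compare variant with wild type in formate and make no claim about rates in cells.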